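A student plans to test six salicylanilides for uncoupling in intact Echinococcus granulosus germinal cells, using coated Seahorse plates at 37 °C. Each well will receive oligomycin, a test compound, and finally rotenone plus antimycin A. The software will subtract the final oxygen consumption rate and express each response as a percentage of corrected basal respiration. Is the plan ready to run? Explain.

Model answer. The plan lets a pair of inhibitors define its zero, in cells where their action has not been checked. Whenever a blocker fails, the activity it should have removed is counted as background, and subtracting that background erases real signal. Here corrected basal respiration would approach zero, making the percentages, and any ranking based on them, erratic.

There is reason to check. Intact germinal layer cells of the related E. multilocularis can ignore both inhibitors while still responding to the uncoupler FCCP, so their residual rate cannot be assumed non-mitochondrial. That finding is unexplained, comes from one laboratory, and may not extend to E. granulosus.

The student should first compare the inhibitors with vehicle, verifying the stocks on mammalian cells. If the rate falls to a clear plateau, the plan stands. Otherwise, omit the injection and subtraction. After oligomycin, give separate wells compound, titrated FCCP or matched DMSO, and calculate (rate after − rate before) / rate before, checking that the denominator is well above cell-free background. Confirm each hit by loss of membrane potential with the dye TMRE.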